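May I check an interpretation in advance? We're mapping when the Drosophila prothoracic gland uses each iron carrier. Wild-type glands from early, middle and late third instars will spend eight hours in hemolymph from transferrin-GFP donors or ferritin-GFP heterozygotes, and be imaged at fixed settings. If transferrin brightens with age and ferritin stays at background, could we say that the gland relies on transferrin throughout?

Fixed settings put your labels on one scale, but each label represents a different quantity of iron. In any such comparison, the carrier that moves the most per label is the most underestimated, and its whole time course can lie beneath background.

Transferrin gives about one GFP per iron atom. Ferritin, with probably a few tags and up to 4,500 atoms, gives nearer one per thousand. Your flat line could conceal a substantial or even rising contribution.

You therefore couldn't make that claim. The gland apparently takes iron from ferritin even though the GFP fusion can be undetectable there, possibly because of this ratio or because tagging hampers uptake. At each age, test rescue of gland-specific AGBE knockdowns, which are short of usable iron but have working vesicle traffic. Begin with 24–48 hours in untagged hemolymph and Schneider's medium, scoring declines in red fluorescence and Alas against medium alone. Compare iron-fed, iron-chelated and transferrin-1 knockdown donors, plus ferric ammonium citrate. Rescue that depends on donor iron, outlasts transferrin depletion and isn't copied by the salt would implicate ferritin, at least in starved glands, though cultures this long span much of the instar and would need shortening before you could assign its use to a particular age.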